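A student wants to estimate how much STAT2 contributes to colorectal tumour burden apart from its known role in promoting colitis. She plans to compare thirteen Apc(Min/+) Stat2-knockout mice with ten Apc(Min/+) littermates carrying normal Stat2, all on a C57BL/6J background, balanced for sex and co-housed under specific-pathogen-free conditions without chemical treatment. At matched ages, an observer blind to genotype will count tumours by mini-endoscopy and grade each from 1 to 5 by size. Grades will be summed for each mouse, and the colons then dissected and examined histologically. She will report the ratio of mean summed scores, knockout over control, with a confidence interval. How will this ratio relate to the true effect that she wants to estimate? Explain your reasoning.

Apc(Min/+) tumours arise through loss of the remaining Apc allele and need no inflammatory trigger. Hidden colitis could distort the comparison only if it were substantial and differed between genotypes. That is unlikely in untreated, specific-pathogen-free C57BL/6J mice, since neither mutation typically causes spontaneous colitis, and endoscopy and histology would reveal inflammation on that scale. Co-housed littermates limit genetic and microbial differences, while matching age and sex and blinding the observer guard against other biases.

The ratio should therefore fairly estimate STAT2's colitis-independent effect on scored colorectal tumour burden, within the sampling uncertainty shown by its confidence interval. A ratio of 0.6, for example, would mean roughly 40% lower burden without STAT2.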